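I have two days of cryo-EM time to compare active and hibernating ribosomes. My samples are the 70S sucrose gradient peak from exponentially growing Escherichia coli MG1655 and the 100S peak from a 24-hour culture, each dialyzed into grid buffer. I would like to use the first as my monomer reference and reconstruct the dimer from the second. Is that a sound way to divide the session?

The standard design uses exponential 70S ribosomes as the monomer reference, and its weakness appears in bacteria with long-form hibernation promoting factor (HPF). That protein is itself a dimer, so a ribosome carrying it can sediment at 70S and probably recruit a partner afterward, filling the reference with real 100S particles.

Your cells are E. coli, however, which has no long HPF. Its dimers depend on ribosome modulation factor and short HPF, and short HPF lacks the dimerization domain. The cause is absent, so go ahead with your design.

Screen both grids for ice quality and particle spacing. On the 70S grid, pick single ribosomes automatically, clean the set by 2D and 3D classification, and refine your reference. Occasional touching ribosomes with no consistent orientation can be read as crowding. Take your dimers from the stationary 100S sample, confirm their 30S–30S contact, and mask one ribosome if flexibility blurs the map. Give that sample the larger share of the session, since some dimers may separate during handling.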